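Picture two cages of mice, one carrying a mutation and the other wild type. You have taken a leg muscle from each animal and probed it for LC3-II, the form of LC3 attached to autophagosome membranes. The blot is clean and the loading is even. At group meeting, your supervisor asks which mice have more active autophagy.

You can't tell yet. The water level in a sink doesn't tell you how fast the tap runs, so you plug the drain and watch. Our plug is colchicine. We inject 0.4 mg/kg intraperitoneally on two consecutive days and collect muscle 48 hours after the first injection. Take average normalized LC3-II in treated mice, subtract the average in vehicle controls, and ask whether that gain depends on genotype.

Ordinarily this works with food in the hopper. But here is the part to remember: some laboratories get no gain in fed animals, and the explanation is unsettled. So begin by showing that your own fed wild types accumulate LC3-II. If they don't, you cannot claim that basal flux is zero, or that the genotypes are alike.

Would you then give more colchicine? Please don't, because just 0.6 mg/kg can be deadly. Open the tap instead, by adding groups that fast during treatment. Do likewise when induced flux is what interests you, since that is what those groups measure. Fasting can reach humane endpoints, so get permission, supply water, watch closely, and pilot the shortest effective duration.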